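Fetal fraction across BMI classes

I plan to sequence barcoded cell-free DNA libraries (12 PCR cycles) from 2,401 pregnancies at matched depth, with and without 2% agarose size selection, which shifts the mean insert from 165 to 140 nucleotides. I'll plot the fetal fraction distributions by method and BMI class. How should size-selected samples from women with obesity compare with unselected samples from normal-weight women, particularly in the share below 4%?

Obesity lowers fetal fraction mainly by adding maternal DNA. Placental fragments remain shorter than maternal ones, so size selection works across BMI classes, and a shift from 165 to 140 nucleotides should give roughly twofold enrichment.

As rough estimates, unselected samples average 10–13% at normal weight and 6–9% with obesity. Doubling takes the latter to about 12–18%, and a sample would need to start below about 2% to remain under 4%.

Could the distributions hide samples that get worse? That would require the fetal fragments to be no shorter than the maternal ones, which should be rare, or measurement noise large enough to cancel a doubling. Neither should appreciably affect the low tail, particularly as proportional gains tend to be greatest at low starting fractions.

Size-selected samples from women with obesity should therefore match or exceed unselected samples from normal-weight women, with the smallest margin in class III obesity. Expect roughly 1% or fewer below 4%, comparable to or lower than the roughly 1–3% in the unselected normal-weight group.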